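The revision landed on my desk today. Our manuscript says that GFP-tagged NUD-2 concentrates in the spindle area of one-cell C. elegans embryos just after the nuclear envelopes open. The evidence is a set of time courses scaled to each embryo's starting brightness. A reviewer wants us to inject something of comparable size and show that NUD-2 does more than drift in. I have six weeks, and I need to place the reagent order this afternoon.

Comparable size suggests dextran, but that could make us retract a correct claim. Dextrans pile up in the spindle area themselves, on much the same schedule across sizes, so dividing by one would shrink our signal. Polyethylene glycol (PEG) does not pile up, so I'll order it nonreactive and red-labeled, guessing 20–40 kDa. That distinction has had little testing, so I'll verify that mine stays outside intact pronuclei and later only reaches cytoplasmic brightness. Then I'll scale both channels to starting embryo brightness and divide NUD-2 by PEG after PEG levels off, looking for values above one.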